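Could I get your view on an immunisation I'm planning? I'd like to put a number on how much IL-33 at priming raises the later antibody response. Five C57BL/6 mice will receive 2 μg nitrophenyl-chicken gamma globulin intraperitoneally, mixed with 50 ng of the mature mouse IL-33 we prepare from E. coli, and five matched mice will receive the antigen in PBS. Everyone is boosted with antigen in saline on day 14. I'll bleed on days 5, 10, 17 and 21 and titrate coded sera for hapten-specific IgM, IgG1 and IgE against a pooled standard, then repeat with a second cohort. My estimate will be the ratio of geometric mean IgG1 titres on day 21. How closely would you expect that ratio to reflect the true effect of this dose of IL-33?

I'd expect it to be a fair estimate of the effect, good to roughly a factor of two once you combine the cohorts, with mouse-to-mouse variation setting the limit.

My first thought with a protein from E. coli is endotoxin, since only the IL-33 group would get it and it would push the ratio up. But you're injecting just 50 ng of protein. A reasonably clean preparation at 1 EU per μg would deliver 0.05 EU, or about 5 pg of LPS. Even a poor one at 100 EU per μg would deliver about 0.5 ng. LPS is usually given as an adjuvant in microgram amounts, over a thousand times that. The preparation would have to be grossly contaminated to compete, and the same arithmetic applies to traces of bacterial protein or DNA. With ordinarily purified material, I wouldn't expect that to shift your answer.

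Then there's the scatter. If titres have a standard deviation of roughly 0.3 to 0.4 log10 units, five mice per group gives a 95% interval of about threefold to fourfold either way, and ten brings it to a little over twofold. So a tenfold enhancement would be clear, whereas a 1.5-fold one wouldn't be resolved.

Both groups get the same antigen and boost, and day 21 should catch the secondary IgG1 response well. I'd analyse log titres with cohort as a block and report the ratio with its confidence interval.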